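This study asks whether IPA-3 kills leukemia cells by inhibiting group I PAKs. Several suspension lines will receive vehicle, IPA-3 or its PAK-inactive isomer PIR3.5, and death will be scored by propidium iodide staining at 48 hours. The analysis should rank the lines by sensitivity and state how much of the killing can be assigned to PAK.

PIR3.5 will first be compared with vehicle in each line at 5, 10 and 20 μM, with density and duration fixed, because in some lines it kills far more than IPA-3. Wherever it kills substantially, we will report this without subtracting it or inferring IPA-3's mechanism. Attribution will rest on an unrelated PAK inhibitor and genetic depletion.

Because equal doses give unequal exposures, rankings will be accompanied by relative intracellular IPA-3. We will measure unstained cells by flow cytometry after one hour (405 nm excitation, 450 nm emission) and calculate (treated − untreated mean fluorescence) / cell diameter³.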